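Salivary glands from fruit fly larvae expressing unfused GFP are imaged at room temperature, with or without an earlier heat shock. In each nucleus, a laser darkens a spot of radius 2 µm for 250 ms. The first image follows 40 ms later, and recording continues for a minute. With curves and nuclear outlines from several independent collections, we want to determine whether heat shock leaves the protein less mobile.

The 250 ms bleach is long compared with the time GFP needs to leave the spot. That time is roughly w²/4D for radius w, giving 20 ms at 50 µm²/s but one second at 1 µm²/s. Fast molecules therefore spread their darkness widely, while any slow ones stay and bleach deeply. An instantaneous-bleach, one-component formula reads both effects as a lower D. A few percent of slow molecules in one condition can thus resemble a general slowing.

To separate these effects, note that fluorescent molecules move by diffusion and disappear by bleaching at rate k. Each pool then follows

∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ.

Exchange with the cytoplasm is comparatively slow, so impose no flux at the nuclear outline. Both pools begin equilibrated, so set them uniformly to 1 − f and f, where f is the whole-nucleus slow fraction.

The detector sees only their sum, which means that one image cannot initialise both. Instead, run 250 ms with the beam on and 40 ms with it off, choosing k to reproduce the first profile. The predicted signal is

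F(t) = ∫(c₁ + c₂)dA / A,

taken over the measured area A. Normalise it like the observations, adding imaging losses only if they remain uncorrected.

Laboratories disagree over whether free GFP has a slow pool, so these glands need their own test. Minimise squared error in each condition with f = 0 first. Then release all three parameters, tail included, from several starts around 50 µm²/s, 1 µm²/s and f = 0.05. Keep two pools only if that removes a reproducible pattern in the averaged residuals, especially early on. Share a poorly determined slow coefficient across nuclei, checking conclusions at 0.5 and 1 µm²/s.

Finally, compare fast D and f separately, resampling collections for intervals, and cross-check D by fluorescence correlation spectroscopy where possible. Any slow pool remains a description, since photophysics or anomalous diffusion can produce similar curves.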